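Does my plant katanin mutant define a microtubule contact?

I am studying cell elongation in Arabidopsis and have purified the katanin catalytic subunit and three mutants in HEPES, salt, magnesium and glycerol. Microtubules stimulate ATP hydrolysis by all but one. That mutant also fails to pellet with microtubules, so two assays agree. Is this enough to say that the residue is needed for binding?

Not yet, because both assays used the same preparation. An AAA-ATPase mutant purified without nucleotide can seem to lack an interaction that it shows when purified with ADP. The reverse error is also possible, so your normal-looking mutants could have hidden defects. A brief ATP incubation afterwards cannot be trusted to reset them.

Divide the cells for wild type and all three mutants before lysis. Purify one half as before and the other with 1 mM ADP in every buffer, changing nothing else. Record yields using Bradford, since ADP absorbs UV. Equalise ADP across your assays, calculating carryover as buffer concentration divided by dilution factor.

Measure hydrolysis alone and with saturating microtubules, reporting both rates and their ratio. Repeat the binding assay under matched nucleotide conditions. Compare each mutant with wild type purified the same way, using independent preparations.

If either version binds, the mutant is capable of binding. If both fail, your claim is stronger. Report both outcomes. The evidence for this effect comes from one enzyme, so pilot it with wild-type katanin and your nonbinder first.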